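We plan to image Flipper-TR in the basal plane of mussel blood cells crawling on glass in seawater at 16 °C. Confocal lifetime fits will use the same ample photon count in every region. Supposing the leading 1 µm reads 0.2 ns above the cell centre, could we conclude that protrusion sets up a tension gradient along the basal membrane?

Most people would worry that a dim edge biases the fit, but your equal, ample photon counts take care of that.

I'm more concerned that the claim rests on a place where two surfaces nearly touch. When optics can't tell them apart, the one you meant to measure inherits the other's signal. People testing delivery into epithelial sheets meet this when reporter-positive cells resting on top appear, from above, to belong to the sheet.

Your overlying material is the free upper membrane. In cultured cells on glass it reads about 0.25 ns higher than adhered membrane, and is probably responsible for a high-lifetime rim of 1–2 µm that needs no protrusion. I can only suspect this in mussel cells, but it could supply your entire difference.

That result alone therefore wouldn't establish a gradient. Look for a roughly linear fall continuing about 10 µm inward. Plot lifetime in 0.5 µm steps from both advancing and retracting edges, exclude the first 2–3 µm, or however far the retracting profile takes to level out, and fit the rest. Claim a gradient if the front still slopes while the rear is flat.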